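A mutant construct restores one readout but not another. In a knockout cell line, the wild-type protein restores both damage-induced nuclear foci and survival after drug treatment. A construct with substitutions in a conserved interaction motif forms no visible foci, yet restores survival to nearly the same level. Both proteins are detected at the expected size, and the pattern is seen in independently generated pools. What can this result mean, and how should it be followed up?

The likeliest meaning is that the motif is needed for visible accumulation at damage sites, but that this accumulation is largely dispensable for survival under your conditions. A focus requires many molecules, whereas repair may need only a few, briefly bound. Independent pools make a clonal accident unlikely, but they would share any artifact of the construct or assay.

I would follow up in this order.

1. Compare expression with the endogenous protein in parental cells. Overexpression can compensate for weak recruitment while hiding faint foci under diffuse signal. Repeat both assays at endogenous levels, using a weaker promoter, titrated induction or sorting. If rescue disappears, the mutant is partially defective.

2. Make the survival test more demanding. Run a full clonogenic dose response with parental, empty vector, wild-type and mutant cells in three independent experiments. A single dose or short viability assay can miss a substantial defect.

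3. Look for weak or transient recruitment. Pre-extract with 0.2 to 0.5% Triton X-100 for a few minutes on ice before fixing, and sample from about 30 minutes to 24 hours, using the same drug as for survival. Detect through a tag if the substitutions might affect the epitope. Laser microirradiation or chromatin fractionation can reveal binding that never produces foci.

4. Confirm that the interaction is lost, by co-immunoprecipitation or a binding assay. If it is, deplete a candidate second recruiter. Sensitization of mutant cells much more than wild-type cells would support a redundant route.

5. Measure repair more directly, with a pathway reporter, gamma-H2AX clearance or chromosome aberrations. Cells can survive despite slower or less accurate repair.

Start with the first two, as they are the most likely to change your interpretation. If rescue holds, ideally in a knock-in at the endogenous locus, you have a separation-of-function mutant. You can then conclude that detectable foci are not required for resistance to this drug, although the protein may still act at the lesions.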